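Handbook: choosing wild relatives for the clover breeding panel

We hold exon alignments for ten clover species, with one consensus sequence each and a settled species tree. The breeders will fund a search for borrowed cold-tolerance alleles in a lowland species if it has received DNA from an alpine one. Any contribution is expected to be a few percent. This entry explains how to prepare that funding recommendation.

The recommendation needs more than a three-species bpp run, because decisive support for weak introgression can come and go as species and other events are added.

1. Launch all ten species first on the fixed tree, since these runs are slowest. Random halves of the loci save time and provide replication.
2. Find major gene flow elsewhere, including between ancestors and between sisters, which triplet summary tests miss. Fit both directions with `thetamodel = linked-msci`.
3. Run several triplets and five-species sets containing the lineages involved. Agreement among triplets alone is no safeguard.
4. Fit the five-species and full sets with and without the major events, because this can change the verdict too.
5. For each direction, calculate B ≈ Prior(φ<ε)/Posterior(φ<ε), where φ is the introgression probability. Use a uniform prior and ε=0.01, then 0.001. B>100 supports and B≤0.01 rejects.
6. Recommend the search on these grounds only if support persists, including with all species. Otherwise report conflicting runs as unresolved.

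Evidence for this instability is limited, so tabulate φ, intervals and B to check our own case.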